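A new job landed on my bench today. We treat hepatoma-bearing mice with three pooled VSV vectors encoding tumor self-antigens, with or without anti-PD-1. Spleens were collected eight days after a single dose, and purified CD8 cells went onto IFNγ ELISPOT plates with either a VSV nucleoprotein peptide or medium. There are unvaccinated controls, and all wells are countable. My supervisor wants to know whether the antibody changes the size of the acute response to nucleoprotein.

These spots come from CD8 cells that recognized a viral protein, expanded quickly after dosing, and released IFNγ on meeting its peptide again. That kind of response usually peaks around days 7 to 10 and then contracts.

Do I need a later cohort? I would if we were deciding which of the encoded self-antigens are immunogenic. Those responses can take weeks to emerge, particularly when pooling lowers each vector's dose, and a blank at day 10 can turn positive by day 30. But the peptide in these wells is nucleoprotein, and the question concerns the acute antiviral response itself. Day 8 is in the right window.

I'll analyze the plates we have. For each mouse, I'll average the replicate wells, subtract medium spots from peptide spots, multiply by 10^6, and divide by the CD8 cells plated. After checking that unvaccinated mice sit near zero, I'll compare the groups with and without antibody, treating each mouse as one observation, and report the difference with its confidence interval. No extra harvest is needed.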